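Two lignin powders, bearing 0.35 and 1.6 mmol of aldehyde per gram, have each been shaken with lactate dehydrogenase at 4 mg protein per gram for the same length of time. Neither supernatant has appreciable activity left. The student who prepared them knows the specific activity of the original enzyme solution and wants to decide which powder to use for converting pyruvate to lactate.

Let offered activity per gram be U, the fraction bound Y, and the fraction still working R. Solid activity is A = UYR. Supernatants reveal only Y, so assay the washed powders and calculate R = A/(UY).

Both covalent distortion and hydrophobic contact can lower R. Fewer aldehydes lessen the first but probably increase the second, which can dominate on lignin. Hence favor the denser powder or a hydrophilic coating, and let A confirm the choice, since evidence is limited. Finally, offer enzyme to borohydride-quenched powder. Binding there demonstrates noncovalent adsorption.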